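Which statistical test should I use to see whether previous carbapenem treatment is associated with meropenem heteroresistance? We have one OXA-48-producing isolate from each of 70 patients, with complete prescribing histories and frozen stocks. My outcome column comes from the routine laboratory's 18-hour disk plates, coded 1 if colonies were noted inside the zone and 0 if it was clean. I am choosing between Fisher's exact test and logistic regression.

Fisher's test suits the unadjusted comparison, but your zeros are not yet usable. OXA-48-like producers can have clean zones at 18 hours and visible colonies by 40. Your column may therefore mix slow positives with screen-negatives. That lowers the apparent prevalence and could shift the odds ratio either way if previous treatment is related to growth speed. No dependable miss rate exists to correct for this, so you need new plates.

1. Recode every 0 as undetermined.
2. Retest the collection, blind to treatment history, on Mueller–Hinton agar at 37 °C with 10 µg meropenem disks. Include a susceptible control in each run and, ideally, disks combining 10 µg meropenem and 5 µg avibactam.
3. At 18–20 hours, take photographs, colony counts and the diameters used for susceptibility categories.
4. Continue incubating those plates to hour 40, then look for colonies absent from the photographs.
5. Accept a run only if the control zone stays clear, which weighs against simple drug decay. Colonies confined to the plain meropenem zone suggest an avibactam-sensitive enzyme is involved, although this check is uninformative with metallo-beta-lactamase coproducers.
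6. Code 1 for discrete same-species colonies at either reading, and 0 only for a clear zone at 40 hours. Store the time of appearance too. List isolates without a zone separately as resistant.

Now build your two-by-two table. The odds ratio is (treated positives × untreated negatives) divided by (treated negatives × untreated positives). Report its confidence interval, and use logistic regression for confounders only if both outcome groups are large enough.

Name the outcome "screen-positive by 40 hours". Support for that cutoff is limited, and the screen can overlook subpopulations rarer than around one in 100,000 cells. Before claiming an association with heteroresistance itself, verify the calls with population analysis profiling and prompt comparisons of colony and parent minimum inhibitory concentrations.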